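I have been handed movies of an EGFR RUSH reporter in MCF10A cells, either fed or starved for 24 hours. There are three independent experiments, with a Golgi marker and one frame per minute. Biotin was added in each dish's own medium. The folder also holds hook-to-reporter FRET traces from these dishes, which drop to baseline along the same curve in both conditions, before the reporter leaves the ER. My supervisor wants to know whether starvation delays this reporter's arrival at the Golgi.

What could mislead me here? RUSH timing includes biotin uptake and unhooking. If starvation slows those, transport looks slow, and further RUSH cargoes inherit the same error. For a claim about general export, I would want another release mechanism and an endogenous cargo without a trigger, since those can look normal after long starvation while RUSH lags.

But the FRET traces follow the reporter coming off its hook, and that happens equally fast in fed and starved cells. Release cannot explain a difference in arrival. The question also concerns only this reporter, so the existing RUSH movies are enough.

I'll do the ordinary analysis. I'll outline the Golgi with its marker, including any fragments, and measure intensity G up to the peak. Then I'll fit (G − Gbaseline)/(Gmax − Gbaseline) to 1 − exp(−kt), check whether the residuals call for a lag, and take ln(2)/k as the half-time. My supervisor will get the starved-to-fed ratio for the EGFR reporter, with a confidence interval based on the independent experiments.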